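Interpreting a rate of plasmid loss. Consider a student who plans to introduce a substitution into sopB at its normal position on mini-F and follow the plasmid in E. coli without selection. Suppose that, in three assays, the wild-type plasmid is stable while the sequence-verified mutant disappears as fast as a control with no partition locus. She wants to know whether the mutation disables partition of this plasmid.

A hasty reading of such assays mistakes a stable plasmid for proof of a normal protein. Mini-F SopB variants that stimulate the SopA ATPase weakly look almost normal at their own locus, although they raise loss hundreds of times when a second plasmid supplies the operon at roughly tenfold the native level. That error requires a mild phenotype. Here loss already matches the partition-free control, so the defect is in full view, and the ordinary assay is the right measure of it. The student should report that the mutation disables partition of her plasmid.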